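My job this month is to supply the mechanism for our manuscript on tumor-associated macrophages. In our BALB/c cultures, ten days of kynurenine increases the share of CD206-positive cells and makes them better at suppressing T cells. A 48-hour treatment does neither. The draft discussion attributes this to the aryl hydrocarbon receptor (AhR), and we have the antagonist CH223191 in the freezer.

The natural first move is to add the antagonist. Yet whatever it did, I still wouldn't know what molecule the cells were responding to. Macrophages metabolize kynurenine to quinolinate, and the lag fits a product building up.

So I'll begin by interrupting that supply. Half my wells get the kynurenine 3-monooxygenase inhibitor UPF648 and half get solvent. Within each half, I'll compare no metabolite, kynurenine and quinolinate, both at 20 µM. On days 6 and 10, I'll assess CD206, viability and T-cell suppression, saving cells and medium for LC-MS to check that quinolinate really fell.

I expect quinolinate to act earlier and to bypass the inhibitor, while kynurenine should fail when it can't be converted. Kynureninase-deficient cells would provide independent confirmation. Should kynurenine withstand a working block, I'll return to AhR and other branches.

Otherwise, my working model is that released quinolinate stimulates NMDA receptors, Foxo1 is phosphorylated and lost, and PPARγ is freed to raise CD206. That receptor assignment leans on drugs, so I'll check it by knockdown. Our discussion should allow an AhR contribution until we've tested it.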